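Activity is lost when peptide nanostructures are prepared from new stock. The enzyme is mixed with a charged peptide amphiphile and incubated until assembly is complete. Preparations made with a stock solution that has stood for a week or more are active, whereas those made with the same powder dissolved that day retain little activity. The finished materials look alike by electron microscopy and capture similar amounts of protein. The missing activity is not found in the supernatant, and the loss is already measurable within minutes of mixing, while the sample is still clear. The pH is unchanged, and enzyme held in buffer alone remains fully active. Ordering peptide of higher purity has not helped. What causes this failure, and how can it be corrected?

The likeliest cause is that unassembled amphiphile inhibits the enzyme. Fresh stock is rich in monomer, whereas aged stock has already formed assemblies that the enzyme tolerates. The monomer may act like an ionic detergent, but the mechanism is uncertain. The inactive protein is still captured, so loading and final appearance are similar.

Correct this by assembling the peptide and removing residual monomer before adding enzyme. Sonicate it briefly in buffer and leave it three days at room temperature, with salt present if the peptide needs it to assemble. Heating to 60 to 80 °C for 30 minutes and cooling slowly overnight may be quicker. Pellet the structures at about 400,000 g for an hour at 4 °C, discard the supernatant and resuspend in fresh buffer. Add the enzyme for 16 to 20 hours at 4 °C, then pellet and resuspend again. An oppositely charged enzyme should bind the finished surface.

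To confirm, mix enzyme with fresh stock, week-old stock and isolated structures at equal peptide concentration and assay against enzyme alone after ten minutes. Inhibition by fresh stock but not isolated structures, together with more light scattering or pelletable peptide in aged stock, supports this explanation. A less likely cause is a volatile or unstable inhibitor that disappears on standing or heating. To distinguish it, pass fresh stock through a rinsed 3 kDa filter and test the filtrate, checking its peptide content because monomer can pass. Inhibition without peptide calls for dialysis or counterion exchange.

If the enzyme must be present during assembly, try 1 mg/mL BSA to absorb free amphiphile, and trigger assembly quickly with salt. Avoid relying on stock age, since assembly on standing is inconsistent and can occur even in stored powder. Qualify each batch with the ten-minute assay.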